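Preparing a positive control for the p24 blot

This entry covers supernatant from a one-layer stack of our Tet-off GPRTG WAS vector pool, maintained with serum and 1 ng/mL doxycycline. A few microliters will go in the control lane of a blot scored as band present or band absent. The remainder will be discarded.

1. Grow the cells for 96 hours from 2 × 10⁴ cells/cm², keeping doxycycline present to hold production off.
2. Drain, rinse as usual and add doxycycline-free medium to start production. Rinsing these stacks makes infectious yield lower and more erratic, which matters when preparing vector stocks. A control lane needs only a visible band, so that loss is irrelevant here.
3. Change the medium at 24 hours and sample at 48 hours, allowing capsid protein to accumulate.
4. Load the aliquot as normal, and keep the standard rinse for this job.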